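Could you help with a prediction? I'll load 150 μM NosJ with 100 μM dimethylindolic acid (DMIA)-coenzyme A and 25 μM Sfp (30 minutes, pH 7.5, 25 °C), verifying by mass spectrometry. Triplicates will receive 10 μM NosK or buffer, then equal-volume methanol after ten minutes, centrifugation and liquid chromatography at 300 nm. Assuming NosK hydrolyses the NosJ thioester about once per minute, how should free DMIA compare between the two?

Let's count what we have. Sfp transfers the DMIA-bearing phosphopantetheine arm onto NosJ, and DMIA-coenzyme A is limiting, so we can make at most 100 μM loaded carrier, leaving about 50 μM unloaded. At one turnover per minute, 10 μM NosK could process 100 μM in ten minutes. That is roughly our whole pool, although the rate will fall as substrate runs down.

Could the thioester release DMIA without NosK? To obscure our comparison, background cleavage would have to consume a large share of the pool in about forty minutes plus workup. Thioesters generally hydrolyse slowly at pH 7.5 and 25 °C, and conjugation with the indole should make this one less reactive still. We would expect roughly a few percent at most, and the mass spectrum confirms that loaded carrier survives the first incubation. The buffer samples also share the Sfp, incubation and methanol, so any release from those appears in our baseline. Methanolysis would give the methyl ester, a separate peak, and should be minor with prompt analysis.

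Could DMIA stay bound and escape the count? NosK might retain some as an acyl-enzyme, but one equivalent is only 10 μM. Intact loaded NosJ will either pellet or elute separately from the free acid, as will leftover DMIA-coenzyme A, so we can assign the 300 nm peak with a DMIA standard.

We should therefore see a large free DMIA peak with NosK and little or none with buffer. Assuming good loading and the stated rate, a rough estimate is 50 to 100 μM released, or 25 to 50 μM after the methanol dilution, against low micromolar or less in the control. We can attribute that difference to NosK, though an endpoint this close to exhaustion won't give us an accurate turnover rate.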